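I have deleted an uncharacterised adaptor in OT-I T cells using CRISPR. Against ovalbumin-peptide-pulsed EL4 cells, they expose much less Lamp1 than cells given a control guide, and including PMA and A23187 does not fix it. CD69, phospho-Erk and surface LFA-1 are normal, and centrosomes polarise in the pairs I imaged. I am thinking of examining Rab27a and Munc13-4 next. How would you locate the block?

I would first ask whether these cells hold their targets. The drugs get around the TCR, but robust release still depends on integrins. Talin loss produces your whole pattern, and imaging existing pairs overlooks cells that never attached.

The decisive experiment has four arms: medium, drugs (10 ng/mL PMA and 1 µM A23187), pulsed EL4 cells, and drugs with EL4 cells. Titrate the peptide, and read Lamp1 and CD69 after 90 minutes. Take the drugs-only Lamp1 value away from the combined value. A deficit confined to the remainder points towards contact. A deficit with drugs alone points towards secretion, if controls respond convincingly.

Not every lab sees the same dependence, so check yours using 10 µg/mL anti-LFA-1 and its isotype, and stain your EL4 cells for ICAM-1.

Next, mix differently dyed T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive events by all T cell events. If contact looks impaired, assay ICAM-1 adhesion and use DNA tension probes, since binding can persist without pulling. Move to Rab27a and Munc13-4 once contact proves sound.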